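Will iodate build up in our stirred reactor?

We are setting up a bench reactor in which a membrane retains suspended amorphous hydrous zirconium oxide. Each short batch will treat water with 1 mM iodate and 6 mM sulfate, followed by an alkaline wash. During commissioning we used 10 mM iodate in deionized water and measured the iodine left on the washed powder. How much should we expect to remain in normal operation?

Probably very little will remain, and your commissioning figure cannot tell you how much. The oxide has no set quota of permanently held iodate, whether expressed per gram or as a share of uptake. Concentrated iodate without competitors produces such a residue. At your lower concentration, with sulfate present, less binds and alkali usually removes virtually all of it. One reasonable but unconfirmed explanation is that sulfate also competes for the sites that would otherwise trap iodate.

That behavior is known from small columns, so verify it in the reactor. Replace the commissioning powder with a fresh charge and treat real water at your operating pH and contact time. Bound iodate equals the initial minus final concentration, multiplied by liquid volume. Drain, rinse quickly, and wash with fresh portions of 0.1 M NaOH until they contain negligible iodate. Subtract the total released from the amount bound, and confirm any remainder with an iodine assay of the powder.

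Rinse, then wash with 0.1 M HCl until its pH passes through unchanged. Follow several batches, treating the first separately because it may retain more. Retest if you move to long holds.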